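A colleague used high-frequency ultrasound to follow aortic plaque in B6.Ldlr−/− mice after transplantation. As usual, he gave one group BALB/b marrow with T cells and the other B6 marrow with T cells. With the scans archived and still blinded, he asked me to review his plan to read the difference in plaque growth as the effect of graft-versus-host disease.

A quick reading could call a harmful response protective. Plaque macrophages come from the donor, and BALB resistance can apparently keep lesions below B6 levels even while BALB/b T cells enlarge them. Repeated scanning cannot separate these influences. He should run BALB/b marrow with and without T cells and take the difference in mean growth as his main result. A corresponding B6 pair merely checks that the increase requires a mismatch. Because reports are inconsistent, he should also compare the marrow-only groups to gauge the donor effect in his colony.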